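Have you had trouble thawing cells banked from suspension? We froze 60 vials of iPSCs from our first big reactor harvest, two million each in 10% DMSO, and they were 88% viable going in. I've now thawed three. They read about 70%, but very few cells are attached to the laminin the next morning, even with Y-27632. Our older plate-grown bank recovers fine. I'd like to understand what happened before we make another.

My best bet is prolonged DMSO exposure while filling 60 vials. Next come stress from large, overdigested or sheared aggregates, then uneven cooling. Viability straight after thawing misses cells that will die overnight.

Thaw an early-filled and a late-filled vial, if identifiable, beside your old bank. Worse late vials implicate holding time. At the next harvest, plate some cells unfrozen and freeze small lots immediately and after your previous delay. If the unfrozen cells fail, harvest smaller aggregates a day earlier and dissociate more gently. Stirring in enzyme may damage cells despite good viability, so if you harvest that way, compare recovery and attachment with a sample digested equally long without stirring. If only the two frozen lots fail, check that cooling is about 1°C per minute.

For the new bank, work in chilled batches, starting cooling within 15 minutes of adding DMSO. Failing that, passage once on laminin before freezing. To rescue existing vials, triple the plating density with Y-27632 or CEPT.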